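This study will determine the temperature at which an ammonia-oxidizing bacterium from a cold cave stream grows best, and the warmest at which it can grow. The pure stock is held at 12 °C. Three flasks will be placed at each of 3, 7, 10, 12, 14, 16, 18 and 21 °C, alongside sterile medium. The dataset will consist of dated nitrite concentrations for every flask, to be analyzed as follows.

Nitrite curves from a first incubation span only a few generations, and can show rapid growth at temperatures that a cold-adapted population cannot tolerate indefinitely. The decline may continue into a third passage. Simply ranking the first curves could therefore inflate both estimates.

The primary endpoint is accordingly the temperature with the highest rate that is stable over three or more passages. The early leader, the settings on either side, any candidate upper limit and the 12 °C reference will be propagated by fivefold dilution whenever nitrite reaches 650 µM. Parent flasks will be retained to obtain final nitrite.

Rate is defined as the exponential-phase slope of ln(nitrite) versus days, with carryover measured at inoculation. A continuing loss of rate or final nitrite against the reference disqualifies a temperature, which will be described as supporting transient activity. Unresolved cases receive extra passages before any curve fitting. Because the generality of such losses is unknown, no fixed adjustment will be applied.

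Warm flasks will be sampled twice weekly and cold flasks every two to four weeks. Data collection will remain open for at least twelve months.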